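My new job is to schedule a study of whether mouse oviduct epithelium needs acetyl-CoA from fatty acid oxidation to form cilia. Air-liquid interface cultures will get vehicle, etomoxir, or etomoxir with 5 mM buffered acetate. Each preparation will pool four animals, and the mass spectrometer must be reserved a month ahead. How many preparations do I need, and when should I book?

Before counting, I notice that everything hangs on an additive undoing a defect. If an additive also produces that defect, recovery has a low ceiling, and replication merely measures the ceiling more precisely.

Acetate could do that here. In airway cultures, 5 mM can arrest differentiation unaided, perhaps by damping fatty acid oxidation. I can only suspect it in oviduct, especially as labs report mixed results. Still, I could spend months showing restored acetyl-CoA without cilia, then abandon a sound hypothesis.

I'll start with three independent preparations, adding an acetate-only group and balancing sodium and pH. If that group differentiates poorly, dose reduction comes next. I'll book the spectrometer once I have a tolerated dose, if one exists.

I'll also allot inserts to blocking SLC25A1 and ATP citrate lyase separately, to see whether cutting cytosolic acetyl-CoA production costs cilia, as it sometimes does in airway cells. Before recording no effect, I'll need evidence of lower histone acetylation and an attempt with knockdown or BMS-303141.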